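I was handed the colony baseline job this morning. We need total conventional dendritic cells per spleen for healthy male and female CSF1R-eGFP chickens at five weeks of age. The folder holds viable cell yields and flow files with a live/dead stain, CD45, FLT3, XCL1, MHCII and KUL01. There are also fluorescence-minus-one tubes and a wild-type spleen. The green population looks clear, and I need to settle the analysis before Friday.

I should define the cDCs by FLT3 and XCR1 across all live singlets, and leave the green channel until the end. That clear green population is an inviting starting point, but the reporter and the receptor do not always agree. Something like a fifth of splenic cDCs are dark or barely fluorescent even though their surface CSF1R matches that of the others. If I began with eGFP, I would build that shortfall into the baseline. Picking only the brightest cells would be worse, since FLT3-negative macrophages outshine even the green cDCs.

First I will draw a roomy leukocyte gate on scatter and keep single cells. Next I will remove dead cells, which can pick up XCL1 and pass for XCR1-positive, and then keep CD45-positive cells.

Everything left goes onto the FLT3 versus XCL1 plot. The tube lacking XCL1 tells me where XCR1 positivity starts, and the lower edge of the bright cluster gives me my FLT3 line. I cannot accept every FLT3-positive event, because the weakly stained ones include macrophage-like cells and a mixed non-green population. The FLT3-high XCR1-positive cluster is my total.

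For each bird, I will divide that event count by its live singlet count and multiply by the viable yield from the same preparation.

Only then will I open eGFP, set its cutoff with the wild-type spleen, and record the two fractions. I expect a small dark group. If I find none, I will hunt for a copied gate or a fluorescence threshold used during acquisition. I also want to see nearly all FLT3-high cells binding XCL1, and both fractions high for MHCII and negative for KUL01. This panel cannot check CD3 or Bu-1.

The one-fifth estimate is too weakly supported to assume for both sexes in our colony, so each bird gets its own measured value.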